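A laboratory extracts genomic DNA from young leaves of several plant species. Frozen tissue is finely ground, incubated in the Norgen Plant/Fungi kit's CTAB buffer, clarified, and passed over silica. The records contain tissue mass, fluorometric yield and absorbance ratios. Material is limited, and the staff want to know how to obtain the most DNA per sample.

Write the yield as Y = M × R × B, where M is the DNA in the tissue, R is the fraction released, and B is the fraction bound and eluted. Heating to improve release assumes that B stays constant. If heat also dissolves polysaccharides that impede binding, B can fall by more than R rises.

Equal portions of one powder share M, so their yield ratio isolates the net temperature effect. Split about ten powders per species and lyse the halves for ten minutes at about 25°C or 65°C. Since the effects multiply, average on the log scale:

F = exp(mean(ln(Y at 25°C / Y at 65°C))).

An F reliably above one favors omitting heat. A higher A260/A230 without heat also points toward contaminants, although that mechanism remains unproven.

For young eudicot crop leaves, start unheated and expect roughly one and a half times the DNA, or about triple in squash. Expect no gain in Arabidopsis, and retain 65°C for grasses and SDS-based kits. These expectations have only one laboratory behind them, so estimate F separately for each species.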